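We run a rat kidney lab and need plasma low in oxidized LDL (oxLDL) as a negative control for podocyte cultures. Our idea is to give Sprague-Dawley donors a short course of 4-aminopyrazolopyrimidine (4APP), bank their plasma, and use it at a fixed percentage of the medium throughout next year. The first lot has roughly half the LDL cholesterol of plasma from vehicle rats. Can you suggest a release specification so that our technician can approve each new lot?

The usual first choice would be a cholesterol ceiling, such as 60% of vehicle. That could approve a negative control containing a full dose of oxLDL, because donors continue to oxidize whatever LDL still circulates.

Expressed against vehicle, total oxLDL ≈ amount of LDL per mL × oxidation per unit of LDL. In wild-type mice, a short 4APP course can halve the first factor and nearly double the second, so the two roughly cancel. The evidence is slim even in mice, and you will have to find out whether rats behave similarly.

Build the specification around oxLDL per mL.

1. Put an analytical aliquot from every donor into EDTA and antioxidants without delay. Note cholesterol simply to document a response to the drug.
2. Test identical volumes of treated and vehicle plasma by immunoassay, using E06 for oxidized phospholipids and an antibody that recognizes rat apolipoprotein B (apoB). Each run needs native and oxidized LDL standards.
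3. Derive a release limit from assay precision and the range among vehicle rats, and approve only lots whose oxLDL per mL lies below it. List E06/apoB on its own line. A higher ratio means more oxidation per particle and cannot by itself pass or fail a lot.
4. Validate the first lots by gel filtration, pooling if yields are low. Adjust the isolated LDL to a common protein concentration, measure lipid hydroperoxides, and confirm that the calculated total matches the immunoassay.
5. If lots fail, you may need donors that also oxidize less LDL. Mice without the oxidase Nox2 have reduced, though detectable, oxLDL. Switching to them, or trying a rat equivalent, requires fresh validation with treated and vehicle donors of each genotype, since Nox2 loss changes other things too.
6. Spike an approved lot with oxidized or native LDL at the same apoB concentration. The podocyte response should return only with oxLDL. Recheck all native stocks over the year, because storage can oxidize them.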